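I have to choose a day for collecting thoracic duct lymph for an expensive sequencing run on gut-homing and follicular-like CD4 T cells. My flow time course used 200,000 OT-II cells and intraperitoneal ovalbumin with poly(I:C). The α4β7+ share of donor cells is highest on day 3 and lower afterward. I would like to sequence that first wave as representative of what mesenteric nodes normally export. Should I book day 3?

First find out how much your transfer contributes to that wave. Mice given 50,000–200,000 OT-II cells have a higher α4β7+ fraction in their mesenteric nodes on day 3 than mice given 5,000, even though competition for priming would suggest a lower one. The groups converge by day 5. Your lymph peak is therefore probably exaggerated, but its later fall does not tell you by how much.

1. Give separate groups 5,000, 50,000 and 200,000 naive cells, and immunize them identically. Sample days 3 and 5, since the later day alone would conceal the problem.

2. Stain mesenteric nodes for α4β7 and CXCR5. Early blood will not serve for this comparison, as the smallest transfer leaves only around a hundred donor cells per gram.

3. For every marker and day, subtract the 5,000-cell percentage from each larger group's percentage. Use confidence intervals to judge whether the α4β7 difference has shrunk toward zero. Expect no detectable difference in CXCR5+ or double-positive frequencies.

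4. Weigh terminal blood. For each subset, divide donor cells per gram by donor cells in the nodes. Expect similar ratios across doses, which argues against altered exit, although survival and tissue entry also influence this measure.

5. Pick the lowest input that provides enough cells. If day 5 answers your question, book it and try 50,000, which by then yields about as many cells as 200,000. If you need the earliest emigrants and hence a large transfer, run low-dose node controls alongside and label the day 3 phenotype dose-dependent.

Keep lymph as your source, because CXCR5+PD-1+ cells can be present there while undetectable in blood. Also remember that matching marker frequencies do not guarantee matching transcriptomes or later germinal center responses. The evidence is narrow, so repeat these steps after changing receptor, antigen dose, adjuvant or route.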